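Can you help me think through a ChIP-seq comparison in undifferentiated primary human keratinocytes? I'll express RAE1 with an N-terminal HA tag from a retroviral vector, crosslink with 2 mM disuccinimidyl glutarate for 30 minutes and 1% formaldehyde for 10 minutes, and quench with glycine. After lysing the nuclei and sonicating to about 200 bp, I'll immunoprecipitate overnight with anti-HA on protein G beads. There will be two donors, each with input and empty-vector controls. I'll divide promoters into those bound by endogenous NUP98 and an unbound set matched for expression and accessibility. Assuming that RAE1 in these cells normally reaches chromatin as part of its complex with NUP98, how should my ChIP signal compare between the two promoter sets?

HA-RAE1 signal should be clearly higher at the NUP98-bound promoters than at the matched unbound set in both donors, with enrichment centred near the NUP98 peaks. The unbound promoters should sit close to background, and the empty-vector samples should show little difference between sets.

If NUP98 brings RAE1 to chromatin, the two proteins should occupy the same sites. Disuccinimidyl glutarate helps capture this indirect association by linking proteins before formaldehyde fixes them to DNA. Matching for expression and accessibility also means that the tendency of open, active promoters to appear in any ChIP should affect both sets similarly.

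The tag would change this only if it prevented NUP98 binding. HA is just nine residues at the terminus, whereas RAE1 holds the GLEBS motif of NUP98 through a broad surface of its folded beta-propeller, so disruption is unlikely. Expect RAE1 enrichment to track NUP98 occupancy broadly, with the strongest NUP98 promoters generally giving the most convincing HA peaks.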